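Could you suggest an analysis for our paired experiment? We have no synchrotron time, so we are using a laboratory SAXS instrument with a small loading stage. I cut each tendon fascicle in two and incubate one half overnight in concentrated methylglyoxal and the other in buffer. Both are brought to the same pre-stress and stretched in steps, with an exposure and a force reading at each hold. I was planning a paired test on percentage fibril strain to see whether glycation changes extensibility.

Make your first paired comparison on D₀, the period at pre-stress. Pairing removes variation between fascicles, but any shortening caused by incubation remains. It can amount to 1–2 nm, against roughly 2–2.5 nm of native extension to yield. Two halves could thus finish at an identical period while the glycated one appears almost twice as extensible.

If the shift is trivial relative to your control extension, run the test you planned. Otherwise, overlay each pair's curves of stress against absolute D, keeping hold times equal. Find D at the 0.2% offset tissue yield point, using steps fine enough to resolve it, and fit two Gaussians wherever a peak splits.

Within each pair, subtract control from treated to obtain Δextension = ΔD_yield − ΔD₀. Report each term with its confidence interval, accounting for batch. Only ΔD_yield tells you whether glycated fibrils reach a longer period.

Compare stiffness as the maximum smoothed slope of fibril stress against D, in MPa/nm, and list percentage strain beside these main results.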